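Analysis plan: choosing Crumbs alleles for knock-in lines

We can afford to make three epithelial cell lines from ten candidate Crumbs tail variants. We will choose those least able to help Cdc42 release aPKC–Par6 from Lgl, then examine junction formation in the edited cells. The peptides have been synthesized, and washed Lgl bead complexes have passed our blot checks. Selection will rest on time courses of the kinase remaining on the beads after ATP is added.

The usual approach adds peptide, Cdc42 and ATP directly to washed beads, which could make defective alleles look normal. Isolated complexes act largely nucleotide-free, so ATP alone frees most of the kinase within minutes, bypassing the ADP departure that Crumbs and Cdc42 apparently promote.

Only reactions preloaded with 10 µM ADP and 10 mM MgCl2 will therefore inform selection. Each will receive 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then immediately 100 µM ATP, and will be sampled for fifteen minutes at 16 °C. A preparation qualifies only if loading strongly suppresses release by ATP alone and wild-type regulators restore it.

We will fit kinase-to-bait ratios, normalized to time zero, to F(t) = P + (1 − P)exp(−kt), where P is the unreleased plateau. Alleles will be ranked by k(1 − P), or by early slope for slow curves, relative to ATP alone. If all resemble wild type, we will lower the peptide concentration. Because such ranking is unvalidated, independent preparations must agree before editing begins.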